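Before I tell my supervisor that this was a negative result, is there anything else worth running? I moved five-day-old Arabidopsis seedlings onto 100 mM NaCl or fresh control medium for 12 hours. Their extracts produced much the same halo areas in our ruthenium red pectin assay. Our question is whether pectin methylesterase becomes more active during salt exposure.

Run the assay with NaCl in the plate. Your result shows similar extractable activity, but salt probably stimulates the existing enzyme, and that stimulus is left behind during extraction.

Prepare three independent extracts using 500 mM KCl in place of any NaCl. Test each on gels with and without an extra 100 mM NaCl, holding protein and buffer volume constant, and look for larger halos with salt. Then probe wall pectin from both seedling groups with 2F4. A stronger signal after treatment indicates de-esterification and supports, without proving, activation in the plant.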